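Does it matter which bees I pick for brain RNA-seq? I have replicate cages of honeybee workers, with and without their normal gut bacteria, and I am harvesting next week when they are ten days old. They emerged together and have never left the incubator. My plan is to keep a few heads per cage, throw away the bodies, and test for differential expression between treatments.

It does, and you need those bodies to choose. Even in dark cages, workers diverge into nurse-like and forager-like types by day 8. Type can be linked to about ten times more brain genes than gut bacteria are, so an uneven draw can fake or bury your effect.

Harvest extra bees randomly, plus nurses and pollen foragers from the parent hives. Note body weight, gut weight and a blind hypopharyngeal gland score. Save unwashed, gutted abdomens at −80°C, soak them in hexane for ten minutes, and analyze the concentrated extracts by GC–MS. Cluster the hydrocarbon proportions (Euclidean distance, Ward's criterion), letting the hive bees identify the clusters. Forager-like bees should average lighter, with smaller glands.

Only then pick brains, using a preset rule that balances types across treatments. Fit expression ~ treatment + type + batch + (1 | colony/cage).

There is one exception. If a binomial mixed model on all harvested bees shows that treatment changes type, pick randomly and report adjusted and unadjusted fits. Comparing those fits is useful anyway, since the payoff from adjustment hasn't been directly tested.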